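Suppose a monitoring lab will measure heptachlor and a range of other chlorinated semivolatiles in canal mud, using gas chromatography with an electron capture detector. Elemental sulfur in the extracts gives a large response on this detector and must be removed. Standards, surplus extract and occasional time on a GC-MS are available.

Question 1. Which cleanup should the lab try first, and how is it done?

Try coarse copper granules first. Activate 10–40 mesh copper of at least 99.9% purity with concentrated hydrochloric acid, and give it three rinses each of ultrapure water, methanol and dichloromethane. Add half teaspoons until fresh granules keep their color. Refrigerate overnight, adding more if discoloration resumes.

Question 2. Why not simply use tetrabutylammonium (TBA) sulfite, given Method 3660B's pesticide warning?

The warning concerns copper powder. Granules prepared this way leave around 80–90% of heptachlor in clean solvent. Across semivolatiles in solvent, the two cleanups have similar typical recoveries, but TBA sulfite leaves more compounds poorly recovered. Either can remove over half of an occasional compound.

Question 3. What settles the choice for this mud?

A spiked extract does, because those solvent recoveries may not hold with abundant sulfur or at trace levels. Clean up triplicate working-level spikes, an unspiked aliquot and a blank. Using calibration that allows for matrix, divide the spiked-minus-unspiked difference by the amount added. Check sulfur by GC-MS at m/z 64 and 256. Keep copper if both checks pass; otherwise, test TBA sulfite on fresh extract and use whichever performs better.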